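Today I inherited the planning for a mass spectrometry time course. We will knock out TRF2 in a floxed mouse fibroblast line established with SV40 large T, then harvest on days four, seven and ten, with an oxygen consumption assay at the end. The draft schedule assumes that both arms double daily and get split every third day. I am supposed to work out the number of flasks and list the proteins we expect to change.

Seed the deletion arm on the assumption that it will stop growing, and put p21 on the list of expected increases. That is what I will recommend. The draft treats immortalized cells as unable to arrest, but large T leaves the p53 gene in place, and continuous damage signaling from telomeres can still induce its targets. Splitting on schedule could leave me with too few cells to analyze.

I will confirm the Trp53 genotype, then size the experiment from a pilot with cell counts and quantitative PCR for Cdkn1a, Mdm2 and Gdf15 against undeleted cultures. I need that pilot because the expression evidence is sparse and does not tell me protein levels or timing. TRF2 and RAP1 should both fall on a blot. If the flasks refill late, my first suspect will be cells that avoided deletion, which I can detect by growing and genotyping colonies.

Arrested cells also enlarge. I will divide oxygen consumption by citrate synthase activity, a proxy for mitochondrial mass, so that I do not mistake bigger cells for more active mitochondria.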